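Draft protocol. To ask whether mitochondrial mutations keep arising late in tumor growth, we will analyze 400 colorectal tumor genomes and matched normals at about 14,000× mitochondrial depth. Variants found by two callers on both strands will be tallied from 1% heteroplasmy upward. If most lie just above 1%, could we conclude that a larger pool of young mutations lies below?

Comments. This design reads every rare deviation as an event, without measuring how many arise from nothing. Infrequent mistakes add up when there are many chances to make them. Wildlife surveys overestimate occupancy this way, as old droppings are occasionally scored fresh over many visits.

Here each unmutated position is an empty plot, surveyed in 400 tumors. Errors that just clear the cutoff would mimic your young mutations, and extrapolation would enlarge the mistake.

The conclusion would therefore not follow. Systematic artifacts, marked by excess T>G, can survive this depth and filtering at 1–5%. Please amend as follows.

1. Build a reference from calls above 5% in tumor and below 1% in normal, excluding positions 513–525 and 3105–3109.
2. Compare its spectrum with the 1–2%, 2–3% and 3–5% bins, watching for rising T>G and fading strand bias.
3. Keep 5% unless every added bin resembles the reference.
4. Report abnormal bins as unresolved, without extrapolating, and test a subset with independent, error-corrected libraries.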